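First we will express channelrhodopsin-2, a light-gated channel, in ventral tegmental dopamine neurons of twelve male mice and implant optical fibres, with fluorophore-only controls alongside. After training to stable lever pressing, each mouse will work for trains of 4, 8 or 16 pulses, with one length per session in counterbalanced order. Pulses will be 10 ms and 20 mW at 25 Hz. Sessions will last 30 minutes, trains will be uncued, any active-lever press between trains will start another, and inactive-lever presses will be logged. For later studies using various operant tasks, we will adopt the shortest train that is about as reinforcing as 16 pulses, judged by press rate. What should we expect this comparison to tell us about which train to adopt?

The data will be lever presses in 30 minutes, with every press between trains earning stimulation. Choosing a train for other tasks from those counts requires that a more valuable train produce noticeably more pressing.

Could the pulses fail to deliver different doses? Channelrhodopsin desensitizes and dopamine neurons can miss spikes at 25 Hz, but 16 pulses should still release more dopamine than four. Heating seems minor, since 20 mW at a 25% duty cycle averages 5 mW during brief trains, and the fluorophore controls cover light effects. Counterbalancing handles session order, while the inactive lever tracks general activation.

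Train duration matters somewhat more. The trains last about 0.16, 0.32 and 0.64 seconds, and another cannot start until the current one ends. If a mouse waited one second after each, it would earn about 52, 45 and 37 per minute. Equal eagerness could therefore give higher counts for shorter trains, although presses during stimulation might soften that difference.

That leads me to ask whether rate can follow value here at all. One press costs almost nothing, and there is little else to do in the chamber. Once a train is good enough to keep the mouse at the lever, movement and timing limit the rate, and additional reward cannot raise it. Labs have had mixed results, though, on whether such a ceiling hides differences between trains. Two trains could tie even though the mouse would strongly prefer one, or work several times harder for it. That hidden difference would emerge in later tasks involving effort, delay or competing rewards.

I think it likely, though not certain, that eight or even four pulses will match or beat 16 on press rate, with a real risk that a weaker reinforcer gets adopted. A clearly lower rate would count against a train, but a tie would not establish equivalence. I would compare the same trains on a progressive ratio schedule, where the cost rises until the mouse quits, and keep 16 pulses unless a shorter train sustains a similar breakpoint.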